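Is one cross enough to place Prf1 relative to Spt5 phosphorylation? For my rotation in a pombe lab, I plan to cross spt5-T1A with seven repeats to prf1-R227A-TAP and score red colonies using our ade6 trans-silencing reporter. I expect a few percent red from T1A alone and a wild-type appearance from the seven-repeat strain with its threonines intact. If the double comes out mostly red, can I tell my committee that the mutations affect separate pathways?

No. You should expect about three quarters red from that cross, but the synergy depends on a third mutation, the loss of eleven of Spt5's eighteen repeats. At native length the double looks like the singles.

Your controls won't warn you. Seven intact repeats look wild-type in this reporter, and T1A alone gives a few percent silencing at either length. Shortening causes the difference between the doubles, though how it does so is unknown.

Here is what to do instead.

First, order a synthetic eighteen-repeat array with T1A in every repeat, and put it at the endogenous spt5 locus.

Second, build wild type, both singles and the double at that length. Combine wild-type Prf1-TAP with each array allele as well. A tag can behave like the partner mutation, and you need to know what R227A contributes beyond it.

Third, run the seven-repeat set in parallel, including R227A with seven unsubstituted repeats. That strain tells you whether shortening plus R227A is sufficient or whether T1A is needed too.

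Fourth, plate all genotypes together on low-adenine medium, using about 1,000 cells each in three or four replicates. Report the red fractions with confidence intervals. For single-mutant fractions a and b and negligible background, epistasis predicts about max(a, b), while independence predicts a + b − ab. These are close at low frequencies, so a nonsignificant difference may not rule out additivity.

Finally, consider binding evidence and a second phenotype, such as cell separation. Expect similar separation defects in the short and full-length doubles, with R227A adding nothing evident over the tagged wild-type control at full length. Epistasis supports a shared pathway. Even full-length synergy would only make separate contributions more plausible, since partial-function alleles in one pathway can synergize.

Tell your committee that the short cross is a triple mutant, and that your pathway assignment will come from eighteen repeats.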